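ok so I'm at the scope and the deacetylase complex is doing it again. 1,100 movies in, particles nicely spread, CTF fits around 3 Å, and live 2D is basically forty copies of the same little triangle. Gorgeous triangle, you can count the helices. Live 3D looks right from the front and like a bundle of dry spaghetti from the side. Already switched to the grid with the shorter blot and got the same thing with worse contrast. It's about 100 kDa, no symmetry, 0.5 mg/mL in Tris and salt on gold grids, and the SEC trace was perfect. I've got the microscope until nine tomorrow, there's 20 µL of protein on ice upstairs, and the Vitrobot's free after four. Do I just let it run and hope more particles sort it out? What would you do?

Don't let it run flat. That's severe preferred orientation, probably from the air-water interface, and more particles will mostly give you more triangles. I'd tilt now and make new grids at four.

Go back to the first grid, pick the thinnest ice and tilt to 40°, or 30° if contrast is too poor at 100 kDa. Redo eucentric height, use about 60 e/Å² and 1 to 2 µm defocus, and process with patch motion and patch CTF. Keep the flat movies for merging. Meanwhile, repick them with a blob picker at a looser threshold and use more classes, because faint side views are easily missed.

Your 20 µL gives about six grids, which I'd spend like this:

- Make two or three with mild detergent added just before freezing, such as 0.003% LMNG or 0.01 to 0.03% fluorinated octyl maltoside. Expect fewer particles in the holes.
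- Make two on graphene oxide or 2 nm carbon if you have some ready, diluted to 0.05 to 0.1 mg/mL. These use very little protein, and graphene oxide costs less contrast at your size.
- Keep the rest on ice to repeat whichever looks promising.

Skip CHAPSO tonight, since it usually needs several mg/mL, and don't bother with more blot times. Check now that someone can clip and load this evening.

Collect 200 to 300 movies per promising grid and judge by new shapes in 2D and the orientation plot, since the resolution number will flatter you. Set a cutoff of about ten tonight. If a grid gives new views, check for streaks in live 3D at 500 movies or so, then run it overnight, adding 20 to 30° of tilt if coverage is still patchy. If none does, return to the original at 40°, which may give a usable map, though it only partly fills the missing views.

Rebuild the ab initio model from the new data, as the spaghetti map will bias alignment. If it's still streaky, bring 4 to 8 mg/mL protein next time and try 4 to 8 mM CHAPSO. If you can't get that much, try your current concentration with 200 µM of a lysine-rich cryo-EM additive peptide (21 residues, resembling the cyclin B1 amino terminus), added before freezing. It can broaden the views of small CDK-cyclin complexes, perhaps by competing for the interface, but may not work for yours. Compare with a peptide-free grid in 3D, and check that it hasn't bound in the substrate groove.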